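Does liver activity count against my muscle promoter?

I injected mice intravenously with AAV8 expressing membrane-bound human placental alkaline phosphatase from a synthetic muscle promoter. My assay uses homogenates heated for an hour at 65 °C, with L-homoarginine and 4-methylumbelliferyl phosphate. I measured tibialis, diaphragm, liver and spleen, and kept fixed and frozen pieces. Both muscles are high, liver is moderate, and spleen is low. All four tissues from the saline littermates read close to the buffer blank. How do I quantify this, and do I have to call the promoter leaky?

**Best answer**

The liver signal counts, and the standard analysis will tell you how much leak there is.

This assay misleads when a tissue's own phosphatase survives the heat and inhibitor. Mouse kidney can do that, and the sign is a high reading even in animals given no vector. Your question concerns liver, and your saline livers sit near the blank. Suppression therefore worked in the tissue that matters, and you can read the extra activity as reporter.

Start by fitting a slope to the linear part of each fluorescence trace. Convert it to an enzyme amount using placental phosphatase standards run under the same conditions, correct for dilution, and normalize to protein. Average technical replicates so that each mouse contributes a single number for each tissue.

Next, calculate net activity = mean of vector mice − mean of saline mice, separately for each tissue. Attach a 95% confidence interval, using Welch's method because the injected group will probably vary more. A liver interval above zero supports hepatic expression. Divide net liver activity by net activity in each muscle to show its relative size, and plot the individual animals too.

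Then stain your fixed pieces, whole and sectioned, with saline tissue and a known positive alongside. This is the usual way to see whether the activity comes from scattered strong cells or widespread weak ones.

After that, run vector genome qPCR on the frozen spleen before crediting the promoter for its silence. Finding genomes there would support restriction, while finding none would mean the promoter never had a chance to act.

Finally, if the interval bears it out, write that the promoter drives expression in muscle with additional expression in liver after intravenous AAV8 at your dose. Keep the claim to those conditions and the tissues you sampled, and keep liver in the figure.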